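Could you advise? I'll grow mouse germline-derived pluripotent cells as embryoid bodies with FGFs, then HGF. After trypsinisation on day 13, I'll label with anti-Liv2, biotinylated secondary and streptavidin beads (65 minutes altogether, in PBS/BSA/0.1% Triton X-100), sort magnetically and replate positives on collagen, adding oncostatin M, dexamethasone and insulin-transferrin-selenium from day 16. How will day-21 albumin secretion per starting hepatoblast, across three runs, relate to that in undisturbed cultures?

The natural expectation is that Liv2 sorting enriches hepatoblasts, which then mature in oncostatin M and dexamethasone and secrete albumin at a level broadly comparable to their undisturbed counterparts, less whatever is lost during sorting and replating.

You might worry that dissociation, antibodies and beads would alter their development. Trypsin does break cell contacts, and some cells fail to reattach, but hepatoblasts generally tolerate this handling, and eight days on collagen would give them time to recover. That alone would be unlikely to abolish hepatocyte function.

The labelling buffer is a much more serious matter. Triton X-100 at 0.1% is about 1.6 mM, several times its critical micelle concentration of roughly 0.2–0.3 mM, and is the concentration routinely used to permeabilise fixed cells for staining. Live, unfixed cells lose membrane integrity in it within minutes, and yours will be exposed for 65 minutes. The BSA will not bind enough detergent to protect them. The magnet may still collect bead-coated debris, so recovering a positive fraction would not show that anything had survived.

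To fix this, leave Triton out of every labelling and wash step. Liv2 is used as a surface marker, so permeabilisation is unnecessary. Use cold PBS with about 0.5% BSA and 2 mM EDTA, keep trypsinisation brief, and check viability before replating and attachment the next day. A dissociated and replated but unsorted control would then help you separate the effects of handling from those of selection.

As written, the sorted cells will die on day 13, and day-21 albumin secretion per starting hepatoblast will be essentially zero in all three runs, while undisturbed cultures should secrete albumin if differentiation works. That gap would reflect detergent lysis and would tell you nothing about how sorted hepatoblasts mature.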